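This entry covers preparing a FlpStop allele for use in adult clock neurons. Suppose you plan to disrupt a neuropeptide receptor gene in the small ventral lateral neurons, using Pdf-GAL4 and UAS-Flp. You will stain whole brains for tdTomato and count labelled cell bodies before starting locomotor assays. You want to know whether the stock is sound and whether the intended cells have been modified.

A red cell arises in two stages: Flp inverts the cassette, and GAL4 then drives tdTomato from within the host gene. A failure at either stage gives the same dark cell, so darkness does not tell you whether the gene is still intact.

A sound stock can be completely dark in one cell type. Gad1 and VGlut alleles label no cholinergic Mi1 neurons, although they label many neurons with a pan-neuronal driver and ChAT and Rdl alleles label most Mi1 cells. Silencing of the reporter with its host gene is one untested possibility, and local failure of inversion is another. The effect is documented for one insertion in each of the two genes, with one driver in adult Mi1. For clock neurons, find out as follows.

1. Combine your allele, Pdf-GAL4, UAS-Flp and an independent UAS-GFP. Count red cells among the green target cells in several brains, and stain a no-Flp control alongside them.
2. If most are red and the control is dark, treat the red cells as inverted and proceed. You need no further crosses.
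3. If few or none are red, do not discard the stock. Cross it to nSyb-GAL4 with UAS-Flp and stain adults 5–7 days after eclosion. Whether another check would serve better has not been examined, but red neurons here show that the allele can invert and express its reporter.
4. In parallel, test Pdf-GAL4 and UAS-Flp with an allele known to label the same neurons. If that allele fails, troubleshoot the driver, Flp or staining.
5. If the pan-neuronal cross is dark, check the cassette by PCR before disposing of the stock. The same effect could extend to all neurons, so that blank result is inconclusive.
6. If both controls label, the problem is specific to your allele in these cells, although the controls do not identify its cause. Keep the stock, and check inversion or receptor loss directly in the clock neurons before interpreting locomotor rhythms.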